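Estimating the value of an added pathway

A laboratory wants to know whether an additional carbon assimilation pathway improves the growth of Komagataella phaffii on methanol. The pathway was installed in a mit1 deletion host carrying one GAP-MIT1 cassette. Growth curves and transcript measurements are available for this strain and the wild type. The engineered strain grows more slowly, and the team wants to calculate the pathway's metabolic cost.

The growth difference cannot yet be charged to the pathway, because this host is expected to grow slowly without it. Methanol strongly induces native MIT1, and one GAP-driven copy fails to keep pace. Both alcohol oxidase, which generates formaldehyde, and dihydroxyacetone synthase (DAS), which consumes it, are underexpressed.

First establish an adequate host. Compare pathway-free strains carrying one, two and three verified cassettes with a deletion complemented under the native promoter. Quantify MIT1, AOX1, DAS and FLD1 before transfer to methanol and hourly for four hours, using ACT1 as reference and the glucose-grown control as the common calibrator. The level to aim for is that of the induced control. Follow growth for several days, measuring supernatant formaldehyde with Nash reagent, and select the lowest dosage that matches the control in both respects.

Then estimate the cost as 1 − (growth rate with pathway ÷ growth rate without), in that same host. If the comparison will span methanol concentrations, use native-promoter MIT1, since added copies can repair growth while leaving the concentration response abnormal.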